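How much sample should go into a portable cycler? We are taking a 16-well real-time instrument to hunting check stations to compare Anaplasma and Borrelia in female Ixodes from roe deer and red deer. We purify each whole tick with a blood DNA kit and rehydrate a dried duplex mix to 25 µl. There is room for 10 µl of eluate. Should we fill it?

Load about 2 µl, in duplicate. Whatever the cycler, purified extracts of attached ticks, including flat ones, can erase one or both signals while other extracts amplify on time. Normal curves therefore cannot vouch for your negatives. This is not seen everywhere, so test your dried mix before travelling. Add both targets to it and run 40–50 negative extracts, spanning both deer species and all engorgement stages, at 2, 5 and 10 µl, with a spike-only control. Tally missing signals separately for each target, and reduce the volume until neither has any.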